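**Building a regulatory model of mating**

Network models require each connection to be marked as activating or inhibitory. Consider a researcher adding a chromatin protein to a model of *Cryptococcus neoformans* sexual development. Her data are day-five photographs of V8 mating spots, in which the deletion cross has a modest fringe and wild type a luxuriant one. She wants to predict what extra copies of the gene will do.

The usual first move is to enter an activating connection, which risks inverting the prediction. Cells freed from a repressor can filament after only about 8 hours but end with less fringe.

Instead, dilute the crosses equally, spread them thinly on V8 slides, and count filaments per microcolony in the sparse interior near 8, 18 and 44 hours. Enter inhibition if the deletion leads wild type in onset and number, and activation if it trails in both. Experience varies among laboratories, so check the sign against early pheromone expression.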